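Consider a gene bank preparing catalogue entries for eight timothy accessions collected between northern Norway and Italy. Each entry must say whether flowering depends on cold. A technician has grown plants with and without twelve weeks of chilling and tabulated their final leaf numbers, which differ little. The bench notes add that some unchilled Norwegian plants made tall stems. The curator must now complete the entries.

On these records, every entry should read "undetermined". Cold can transform flowering in timothy while leaving leaf number almost untouched. The tall stems settle nothing either, because unchilled northern plants often form nodes beneath an apex that remains vegetative.

A sound entry requires direct observation of flowering. Hold vegetative plants, including northern and southern standards, in short days at 4–6 °C for 0, 2, 10, 12 and 15 weeks. Transfer them on one date to 15–20 °C and a 16 h photoperiod. Log heading dates and failures to head over roughly 100 days. Tally vegetative, elongating and generative tillers, keeping main and side tillers apart and dissecting ambiguous shoots.

Enter "cold-requiring" where chilled plants alone head, "facultative" where cold hastens or increases heading, and "unresponsive" where controls head as promptly and fully. Add "at 16 h", since the same Norwegian accession might flower unchilled at 20 h. Origin is only a rough predictor, and the procedure has had limited testing, so verify the standards and repeat before publishing.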